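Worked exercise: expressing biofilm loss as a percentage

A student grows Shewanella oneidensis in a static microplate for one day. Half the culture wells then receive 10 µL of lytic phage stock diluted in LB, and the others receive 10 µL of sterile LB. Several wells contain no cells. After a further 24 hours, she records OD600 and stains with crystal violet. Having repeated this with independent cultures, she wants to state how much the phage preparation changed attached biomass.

Before calculating a percentage, identify what went into the reference wells. Trouble can arise when they receive heat-inactivated phage stock, which may promote biofilm and so make removal look greater or stimulation weaker. That response has not been consistent across laboratories, and anyone using heated stock should check it against plain medium.

Here the reference wells received sterile LB in the same volume as the treatment. They contain no heated lysate to raise the baseline, and the ordinary calculation is correct.

Subtract the mean of the cell-free wells from every reading. For each independent culture, average the phage wells to obtain P and the LB wells to obtain U, then calculate:

Percent change = 100 × (P − U) / U

A negative value indicates less attached biomass than in the reference, and a positive value indicates more. Report the mean and spread across cultures, with OD600 alongside to show how turbidity responded. The result describes the preparation as a whole, which is what the student asked about. She needs no further control or correction.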